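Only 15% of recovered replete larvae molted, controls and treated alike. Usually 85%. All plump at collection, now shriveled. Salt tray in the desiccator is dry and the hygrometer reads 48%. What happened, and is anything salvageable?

They almost certainly dried out. Replete larvae generally need about 90 to 95% relative humidity to molt well, and once the salt tray dried, the chamber drifted toward room humidity. The shriveling and equal losses in controls both fit that.

Move everything to a humid chamber today. A sealed box with wet paper towels will do overnight, with the vials raised clear of the water. Hard, collapsed larvae won't recover, but slightly wrinkled ones may still molt, so give them two to three weeks beyond the usual time before scoring them dead. Move the new nymphs too, along with any other ticks from that desiccator. Surviving controls can go to the colony, but I wouldn't use them in assays after that stress.

Everything measured up to collection still stands, including attachment, numbers of repletes and weights taken at the time. The molt data can't tell you whether treatment had an effect, because drying could have masked it. Report that endpoint as lost to a humidity failure, and repeat it if you need it. If tick drug residues would be useful, freeze the dead ones by host and express results per tick, since their weights have changed.

For the next batch, fill the tray with a slurry of potassium nitrate (about 93%) or potassium sulfate (about 97%, with more risk of mold), keeping both standing liquid and undissolved crystals visible. Clean and regrease the lid or replace the gasket, as a leak may be why it dried. Hold the chamber at your usual temperature, typically 22 to 25°C, and confirm a steady reading for a day before loading. If it still reads low, seal the hygrometer in a jar overnight with wet table salt. A reading near 75% means the meter is fine and the chamber is probably leaking.

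From then on, check the liquid weekly and split each group between two chambers, so one failure can't take the whole experiment.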